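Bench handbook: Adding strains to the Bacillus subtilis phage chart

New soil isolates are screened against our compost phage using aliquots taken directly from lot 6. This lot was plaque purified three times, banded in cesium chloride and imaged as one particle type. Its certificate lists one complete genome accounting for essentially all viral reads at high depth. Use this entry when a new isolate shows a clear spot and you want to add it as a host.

Clear spots appear when anything in a drop kills the lawn. In an unsequenced stock, that could be either of two similar-looking phages that came through purification together. Lot 6 already has its viral reads explained by one genome, so proceed without mixture tests.

1. Plate serial dilutions on the isolate, because separate plaques demonstrate multiplication and clearing alone does not.
2. Plate the usual host alongside it, because this confirms that the aliquot is active.
3. Chart isolates that give plaques under the phage's name, because the lot is one phage within the detection limit.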